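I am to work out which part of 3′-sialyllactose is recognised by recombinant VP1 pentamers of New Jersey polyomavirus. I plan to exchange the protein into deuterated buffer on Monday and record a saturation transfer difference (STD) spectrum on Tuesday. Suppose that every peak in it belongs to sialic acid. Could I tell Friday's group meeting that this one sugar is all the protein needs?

No, because that spectrum tells me which protons receive saturation, and I am being asked which sugars can be removed. With this VP1 the answers differ. Only sialic acid (Neu5Ac) shows up, yet its methyl glycoside gives no detectable binding at 2 mM. The unseen galactose makes up nearly a third of the buried interface in the crystal, which is probably why it is needed.

So Tuesday needs two more tubes, each with 27 µM protein and 2 s saturation. One gets 2 mM 2-O-methyl-α-Neu5Ac. The other gets 3′- and 6′-sialyllactose at 1 mM each, which I can tell apart by their Neu5Ac equatorial H3 shifts.

I expect signals from the 3′ isomer alone. If the glycoside tube is blank, I'll add 3′-sialyllactose to it to prove that the protein works. If the 6′ isomer is blank, I'll rerun it by itself in case it was outcompeted.

On Friday I'll describe any blank as no detectable binding at that concentration, and I'll keep galactose and the α2,3 linkage in the proposed ligand.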